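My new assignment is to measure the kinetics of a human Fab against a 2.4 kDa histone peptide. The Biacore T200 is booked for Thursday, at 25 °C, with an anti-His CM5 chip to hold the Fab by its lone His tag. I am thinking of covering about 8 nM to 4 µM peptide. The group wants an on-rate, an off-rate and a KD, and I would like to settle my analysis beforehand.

Above all, I need to open the highest-concentration curves and exclude any part of association that heads downward. Some singly tagged Fabs on anti-His chips do this when antigen is plentiful, and small peptides give the most obvious drop. It persists after double referencing, even with Fab-loaded blanks. The 1:1 model has no way to fall during an injection, so fitting whole curves globally is the wrong default for me.

I will prepare ten two-fold dilutions starting at 4 µM, inject each twice, and double-reference the data. After placing a cutoff ahead of each downturn, I will fit the rising portions to y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau. A straight line through kobs versus peptide concentration then gives me kon as its slope.

For koff, I will fit only the dissociation phase, using y = y0 × exp(−koff × t). That decays to zero, as I normally want. With a peptide the artifact can shift the final baseline, and in that event I will add a free constant. KD is koff/kon. Should the rates be too fast to resolve, I will instead fit the pre-downturn plateaus against concentration C with Beq = Bmax × C/(KD + C). These fits cost some data and may retain some bias, but their values are reproducible.

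If the series gives trouble, I will lay the unsubtracted active and reference traces at 4 µM beside a Fab-loaded buffer blank. A reference that accumulates peptide means I am over-subtracting and need a better reference or buffer. An active trace that sinks faster than the blank during injection probably means Fab is leaving, and I would then confirm important values using a more stable attachment.

On Thursday I will run the duplicate series, choose the cutoffs starting with 4 µM, and give the group constants from independent association and dissociation fits.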